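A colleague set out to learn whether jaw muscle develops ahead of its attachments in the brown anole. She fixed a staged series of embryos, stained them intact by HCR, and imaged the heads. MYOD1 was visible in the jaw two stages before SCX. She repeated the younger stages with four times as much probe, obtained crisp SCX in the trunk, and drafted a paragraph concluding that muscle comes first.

The conclusion is premature because it relies on blank jaws in fixed, intact embryos. That preparation can overlook low expression in dense facial mesenchyme, making the fainter gene seem to start later. Her repeat establishes that the probes work in the trunk. It leaves sensitivity in the jaw untested, whatever the concentration.

She should measure both onsets again on fresh-frozen material. This means embedding unfixed heads in OCT on dry ice, sectioning the complete jaw at 12–20 µm, and only then fixing, for about 15 minutes in cold 4% paraformaldehyde. After an ethanol series and a PBS rinse, she can run HCR with both probe sets. The series must cover the two disputed stages and extend earlier until the jaw sections are negative. Each positive call needs several embryos with signal exceeding adjacent no-probe sections.

The concern rests on qualitative evidence for one gene in mouse, so her lizard order may yet hold. The revised paragraph should give the earliest detections, name the preparation, and leave the order open if they coincide.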